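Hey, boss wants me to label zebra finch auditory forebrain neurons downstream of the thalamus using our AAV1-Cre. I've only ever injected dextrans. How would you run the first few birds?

I'd run three birds as a feasibility test, with AAV1-Cre in nucleus ovoidalis and a Cre-dependent reporter in Field L. Transsynaptic spread is established mainly in rodents, and AAV expression in finches is variable.

First confirm your ovoidalis coordinates with dextran, ideally recording auditory responses, since it's small and deep. Then inject 100 to 200 nL of undiluted Cre virus, around 1e13 vg/mL, on one side. Put about 200 nL of CAG-FLEX-tdTomato at each of two or three ipsilateral Field L sites, mixed with a constitutive GFP virus to show coverage. Angle the thalamic track to avoid Field L. Add a fourth bird without Cre to check for leak.

The surgery is much like your dextran work, but get biosafety approval, keep the virus on ice and avoid refreezing. Inject at about 30 nL per minute and wait ten minutes before withdrawing. Perfuse at four to six weeks and stain for Cre to verify placement.

No GFP suggests poor transduction, so try another capsid or promoter. Good GFP and thalamic Cre without red cells suggests failed transfer, and I'd fall back on anterograde tracing plus recordings during ovoidalis stimulation. If you do get red cells, check your dextran birds for backfilled somata in the same area, because AAV1 also travels retrogradely. How much varies by pathway, so a return projection needn't rule out the method. Where dextran terminals and backfilled cells (best shown with CTB) are distributed differently, red cells following the terminals support transsynaptic spread. If the two patterns match, you'll need recordings.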